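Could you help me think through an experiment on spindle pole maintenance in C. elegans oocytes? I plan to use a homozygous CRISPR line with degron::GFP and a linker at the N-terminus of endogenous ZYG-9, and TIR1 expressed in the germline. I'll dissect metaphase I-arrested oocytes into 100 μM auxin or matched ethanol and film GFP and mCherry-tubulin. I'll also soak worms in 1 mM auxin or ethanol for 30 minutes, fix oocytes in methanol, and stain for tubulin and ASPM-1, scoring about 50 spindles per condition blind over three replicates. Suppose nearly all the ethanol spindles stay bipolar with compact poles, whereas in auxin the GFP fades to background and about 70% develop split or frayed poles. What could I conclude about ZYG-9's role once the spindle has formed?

Auxin lets TIR1 recruit a degron-tagged protein to an SCF ubiquitin ligase, so existing protein is destroyed by the proteasome, typically within tens of minutes. Because your line is homozygous and tagged at the endogenous locus, all the ZYG-9 is susceptible, and GFP reports its loss. An arrested oocyte has already built its spindle with ZYG-9 present, so adding auxin at that point separates maintenance from assembly.

You could therefore conclude that ZYG-9 is continuously required to maintain the integrity of metaphase I spindle poles. The movies are the most direct evidence, since you can watch an initially compact pole split or fray as GFP fades. The fixed samples might include some spindles that assembled during the soak, but those filmed from a bipolar starting point cannot be explained that way. Blind ASPM-1 scoring adds the frequency and shows that the defect also arises inside intact worms.

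The tag, ethanol, arrest and handling are shared with your controls, where nearly all spindles stay normal, so they cannot by themselves account for defects in about 70%.

The result would not tell you whether ZYG-9 acts at the poles themselves or supports them by regulating microtubule growth throughout the spindle. Either way, these acentrosomal poles need it to stay together after they have formed.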